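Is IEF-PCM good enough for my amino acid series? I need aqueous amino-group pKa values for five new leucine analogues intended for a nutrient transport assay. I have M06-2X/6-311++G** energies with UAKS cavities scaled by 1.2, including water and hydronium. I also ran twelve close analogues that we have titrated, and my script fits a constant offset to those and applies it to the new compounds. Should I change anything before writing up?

The usual approach is to convert IEF-PCM free energies directly into pKa, and its flaw is that with these cavities the raw values can be about two units too high. That seems related to the handling of electron density outside the cavity. When predictions must stand without fitting, it is a reason to prefer D-PCM with escaped-charge compensation (`ICOMP=4` with `G03Defaults`).

You, however, fit an offset to close, measured analogues. A shared bias is absorbed by that constant and never reaches your final predictions. In this setting IEF-PCM can do as well or better, so keep your calculations and finish normally.

1. Confirm that you used the lowest solution conformer of each protonation state, with thermal corrections from the optimization level.

2. Check that known and new compounds share the same functional, basis, radii, scaling and surface. An offset belongs to the settings that produced it.

3. Obtain ΔG for transferring the ammonium proton to water, in kcal/mol at 298 K with all species at 1 M. The raw pKa is ΔG/1.364 − 1.74. Any error in your water and hydronium energies is common to every compound and also goes into the offset.

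4. Calculate b as the mean of measured minus raw pKa over the twelve references. Use only their amino-group values, since carboxyls may need a different constant.

5. Add b to each of the five new raw values.

6. Leave out each reference in turn, refit b and predict the omitted compound. Report the root-mean-square of those errors as your estimate of uncertainty.

7. Plot the residuals against raw pKa and side-chain size to check that a constant is adequate and that the references cover your new compounds.

In the write-up, describe the values as calibrated predictions, and list the references and the fitted offset.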